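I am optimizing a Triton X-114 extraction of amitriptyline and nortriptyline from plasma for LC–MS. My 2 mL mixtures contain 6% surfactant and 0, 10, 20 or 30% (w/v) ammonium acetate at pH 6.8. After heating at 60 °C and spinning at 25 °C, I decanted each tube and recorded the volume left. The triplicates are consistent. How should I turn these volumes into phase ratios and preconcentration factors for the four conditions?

Volumes recorded after decanting are the sum of everything that did not pour out. At 0 or 10% salt, that should be just the surfactant, which collects at the bottom. At 20 or 30%, the surfactant can lie between two aqueous layers, so your reading may include the lower one, however consistent the triplicates are.

Repeat the series and count the layers before touching them. Decant and measure the upper liquid, Vupper. Wherever there are three layers, guide a microsyringe to the tube floor, gently withdraw the lower liquid, and record it as Vlower. Now measure the surfactant volume, Vs, before adding any solvent.

The phase ratio is Vs/(Vupper + Vlower), with Vlower equal to zero in two-layer tubes. The theoretical preconcentration factor is Vsample/Vs. Say whether Vsample is the plasma or the full 2 mL, and allow for subsequent dilution.

Your old readings would understate preconcentration by a factor of 1 + Vlower/Vs in the affected tubes, distorting the comparison between conditions. There is no established value for Vlower, so you need to measure it.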